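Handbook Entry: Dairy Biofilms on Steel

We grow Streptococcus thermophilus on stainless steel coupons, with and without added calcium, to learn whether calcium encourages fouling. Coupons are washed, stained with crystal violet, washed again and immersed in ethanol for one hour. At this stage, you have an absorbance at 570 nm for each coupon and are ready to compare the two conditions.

1. Immerse every drained coupon in 10% (v/v) acetic acid for an hour, using the same volume as before. Calcium could change how much stain ethanol leaves behind, masking a real difference even when replicates agree.
2. Include controls and coupons that look bare, because the comparison needs leftover dye measured on both sides.
3. Read the liquid at 570 nm against acetic acid, because the solvent affects absorbance.
4. Compare conditions for each solvent and record both results, because matching ethanol values alone cannot establish equal bound dye.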